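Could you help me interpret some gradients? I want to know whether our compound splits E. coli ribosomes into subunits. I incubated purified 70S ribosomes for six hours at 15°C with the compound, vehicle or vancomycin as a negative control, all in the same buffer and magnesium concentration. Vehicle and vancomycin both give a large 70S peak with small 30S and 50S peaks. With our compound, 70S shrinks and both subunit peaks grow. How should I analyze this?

You can read this as dissociation and quantify it in the ordinary way. A vancomycin control needs caution when living cells spend about a doubling in the drug at 15°C, because they can produce a ~40S particle that resembles a 50S precursor, possibly through lysis. You treated purified ribosomes. Your tubes contain no cells to injure and no ongoing assembly, so that concern does not apply, and vancomycin serves as a straightforward negative control.

Subtract a blank gradient from each A260 trace and integrate the three peaks using the same boundaries throughout. Calculate the dissociated fraction as (30S + 50S)/(30S + 50S + 70S). Check that total area is similar between tubes, and that the gain in 50S is about twice the gain in 30S, as their RNA contents predict.

Repeat with independent incubations across a range of compound concentrations, holding magnesium, solvent and centrifugation conditions constant. Plot the dissociated fraction against concentration, with vehicle as the baseline. A reproducible rise supports the conclusion that your compound favors separate subunits in this buffer.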